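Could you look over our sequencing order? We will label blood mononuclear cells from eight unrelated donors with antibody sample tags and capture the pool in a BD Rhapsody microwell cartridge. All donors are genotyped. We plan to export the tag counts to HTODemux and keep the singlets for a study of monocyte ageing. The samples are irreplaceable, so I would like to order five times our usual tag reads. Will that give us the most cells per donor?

It could give you fewer. With CellPlex-tagged lung tumour cells, HTODemux and GMM-Demux reject more and more single cells as doublets once tag depth passes an optimum. Antibody tags in microwells won't necessarily follow suit, so let your own library settle the order.

1. Sequence to your usual depth. About 100 tag counts per cell is a reasonable starting point, though a noisy library might want more.
2. Subsample to 1%, 10%, 50% and 100% of the tag reads, holding the cell barcodes fixed.
3. Run HTODemux and CellBouncer's demux_tags on each subset. You could substitute deMULTIplex2, but hashedDrops and hashSolo are riskier.
4. Plot doublet fraction against depth. Reads cannot put another cell in a well, so an HTODemux curve that keeps rising while the other flattens points to false calls.
5. Compare both sets of calls with donor genotypes, checking that demux_tags catches mixed-donor wells and leaves few cells unassigned.

If HTODemux overcalls and demux_tags passes, switch. Hold the fivefold order unless assignments are still improving between half and full depth.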